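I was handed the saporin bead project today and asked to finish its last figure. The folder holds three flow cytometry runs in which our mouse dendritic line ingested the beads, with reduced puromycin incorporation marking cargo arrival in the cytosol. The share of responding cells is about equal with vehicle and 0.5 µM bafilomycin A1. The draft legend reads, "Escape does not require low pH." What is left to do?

That legend assumes the drug removed all the acidity, and I can find no measurement of it. A few working pumps might lower the pH enough to let cargo out. For now I can defend only "strong acidification does not appear necessary." Experience elsewhere is mixed, so I need to look at our own line.

First I'll make matching pHrodo-ovalbumin beads and sample untreated, vehicle and drug cultures across the chase. I'll stain outside beads with antibody on ice, gate them out, and run the cells alive and cold straight away. Beside vehicle, a small rise could pass for nothing, so I want (drug − start)/(vehicle − start). That gives me the leftover response, though it isn't a pH.

I also need to neutralise by another route. I'll find the least ammonium chloride that flattens the trace, check that it spares puromycin labelling, and keep it in throughout an escape run alongside both original conditions.

If escape persists in both verifiably neutralised arms, the legend stands within our sensitivity. If only the base blocks it, I'll say mild acidity may contribute, remembering that ammonium chloride also swells compartments and disturbs trafficking.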